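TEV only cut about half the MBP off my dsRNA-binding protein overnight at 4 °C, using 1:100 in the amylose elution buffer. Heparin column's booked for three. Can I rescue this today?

Yes, probably. Add fresh TEV to about 1:20 by mass, add 1 mM fresh DTT, and move the tube to room temperature until your slot. TEV is several times faster there than at 4 °C, and maltose doesn't inhibit it, so three or four hours often finishes the job. Avoid going warmer, since the freed protein may be less soluble than the fusion.

Save a sample now and another after an hour, and run them side by side. That gel will help separate three causes, likeliest first:

1. There was too little active TEV. If the fusion band is shrinking, just carry on. Use a different aliquot if yours has been thawed repeatedly.
2. Bound RNA or aggregation is hiding the site. Suspect this if cleavage stays near half. An A260/A280 well above 0.7 suggests nucleic acid, which also competes with heparin. Add Benzonase at about 25 U/mL, with MgCl2 at 2 mM above any EDTA and salt ideally near 150 mM, during the remaining digest. Skip this if nuclease carryover would ruin your RNA assays, and use a 1 M NaCl wash on the amylose next time. Aggregated fusion is rarely worth chasing.
3. The site is too close to the folded domain. Cleavage will creep along even with plenty of enzyme, and the lasting fix is a longer linker.

Keep your booking either way. At about 2:30, bring the salt to roughly 100 to 150 mM if the protein tolerates it, spin hard for ten minutes in the cold, and load the supernatant. Run a gradient to 1 M NaCl over about 20 column volumes, collecting small fractions. Free MBP should flow through, and uncut fusion often elutes a little before the cleaved protein.

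If they overlap, finish with size exclusion, or recut the mixed fractions overnight. A second amylose pass also works, but only after heparin has removed the maltose. TEV can bind heparin too, so look for it near 27 kDa before pooling.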